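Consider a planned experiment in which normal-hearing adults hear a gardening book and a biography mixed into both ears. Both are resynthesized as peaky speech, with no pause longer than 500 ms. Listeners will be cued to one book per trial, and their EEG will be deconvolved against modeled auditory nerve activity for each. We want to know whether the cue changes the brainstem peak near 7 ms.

A quick subtraction of the two peaks could credit the brainstem with a cortical effect. To see why, assume that the contributions to the EEG add linearly. In the frequency domain,

Y = H·X + P + N,

where X is one talker's regressor, H the response sought, P the cortical activity evoked by pauses, and N the remainder. Deconvolution gives

conj(X)·Y/|X|² = H + conj(X)·P/|X|² + noise.

The regressor falls during pauses, so P is correlated with X and the middle term survives averaging. It appears as a slow shift starting well before zero lag and extending under the peak. Because P depends on attention, subtracting conditions does not cancel it.

To suppress that term, define m(t) as zero during either talker's silences exceeding 490 ms and one elsewhere. Use Y = FFT[m(t)·y(t)] for both talkers.

The estimated response also varies with the story, even for a fixed narrator. That contribution is matched only when the material is identical. Therefore, run every passage both attended and ignored in counterbalanced order, and compare the masked peaks once their negative-lag baselines coincide.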